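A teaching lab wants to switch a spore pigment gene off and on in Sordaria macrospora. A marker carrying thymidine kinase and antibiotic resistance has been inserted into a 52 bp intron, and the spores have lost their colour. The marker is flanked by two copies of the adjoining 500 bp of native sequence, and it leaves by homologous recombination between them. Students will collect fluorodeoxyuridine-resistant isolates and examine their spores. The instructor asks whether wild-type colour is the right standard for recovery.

The standard follows from the DNA that remains after the marker leaves. Write its length as L = W + S, where W is the wild-type length and S is the leftover sequence.

With Cre and loxP, S is 34 bp plus any cloning remnants. That greatly enlarges a 52 bp intron and adds inverted repeats that might form a hairpin. The gene can stay weak even with its splice signals preserved, so scoring against wild type misses real excisants. Such a cassette is better placed about 7 bp upstream of the start codon, where it still blocks the gene but its scar can be nearly harmless. The evidence is limited and differs between labs, so anyone using loxP should compare confirmed excisants with wild type.

Here, however, recombination reduces two copies of native sequence to the original one. Therefore S = 0 and L = W, and the intron is exactly as it was. Keep the design, confirm marker loss by PCR, sequence the site in a few isolates, and score against wild-type colour as usual.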